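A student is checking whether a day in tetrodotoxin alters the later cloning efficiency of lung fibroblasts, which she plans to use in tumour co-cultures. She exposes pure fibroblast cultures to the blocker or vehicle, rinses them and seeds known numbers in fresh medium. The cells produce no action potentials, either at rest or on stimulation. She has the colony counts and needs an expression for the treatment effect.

If each of N seeded cells founds a colony with probability p, the expected count is C = Np. Pretreatment multiplies p by a factor R, so R = (C/N for treated cells) / (C/N for vehicle).

In firing cells, R could also contain stimulation from rebound after silencing, and testing the need for firing would require continuous block. These fibroblasts never fire, so that contribution drops out. She should calculate the ordinary ratio across independent repeats and read it directly. A value tightly centred on one indicates little lasting effect.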